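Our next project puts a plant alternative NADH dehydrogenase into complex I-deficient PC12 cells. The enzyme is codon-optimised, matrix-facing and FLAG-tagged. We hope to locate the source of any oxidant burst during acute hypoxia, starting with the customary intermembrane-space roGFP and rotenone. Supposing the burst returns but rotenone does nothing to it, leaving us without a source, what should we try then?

Both tools were chosen for the machinery you are removing. When an unrelated enzyme takes over a step, it can recreate the output from another site, and tests tailored to its predecessor lose their meaning.

Your enzyme is insensitive to rotenone, and the probe can't distinguish local peroxide from peroxide that has wandered in. You might wrongly start hunting outside the mitochondria. Yeast NDI1, which has the same orientation, gives reason to look inside first. It restores the intermembrane burst in mouse glomus cells, but makes matrix oxidants climb in hypoxia instead of declining, probably by losing electrons when downstream flow slows. Whether a plant enzyme does this in PC12 cells is an open question.

Let the replacement's orientation choose your next measurement, and target roGFP to the matrix. Use parental and deficient cells, each with and without the enzyme, because NDI1 has its effect even beside working complex I. Track F400/F484 from baseline through hypoxia to recovery, and compare the direction of change across all four. Reversible oxidation restricted to the enzyme-bearing lines would show altered matrix signalling and make the enzyme a candidate source, though it wouldn't prove that.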